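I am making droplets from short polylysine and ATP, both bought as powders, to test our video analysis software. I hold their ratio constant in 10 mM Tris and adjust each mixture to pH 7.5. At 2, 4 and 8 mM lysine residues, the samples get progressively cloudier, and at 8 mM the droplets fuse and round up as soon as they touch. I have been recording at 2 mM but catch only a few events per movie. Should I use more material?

The immediate rounding at 8 mM is the useful detail, because it shows that your most concentrated mixture is still freely fusing. Adding material can backfire with aggregation-prone protein domains dissolved straight into buffer, which may stall as tiny droplets and even look clearer at high concentration. Your coacervates show no such arrest, so go ahead and use more.

Prepare the 8 mM mixture with the same component ratio, buffer and final pH. Load it onto a passivated coverslip so that droplets do not spread on the glass. Start recording soon after mixing, at a consistent delay, and focus just above the surface where settling droplets meet. Use a frame rate that captures several frames of each merger. If the field is too crowded for the software to separate neighbors, use 4 mM.

The scarcity of events at 2 mM has the ordinary explanation that little dense phase means few collisions. You have no reason to search for a fusion window at lower concentrations.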